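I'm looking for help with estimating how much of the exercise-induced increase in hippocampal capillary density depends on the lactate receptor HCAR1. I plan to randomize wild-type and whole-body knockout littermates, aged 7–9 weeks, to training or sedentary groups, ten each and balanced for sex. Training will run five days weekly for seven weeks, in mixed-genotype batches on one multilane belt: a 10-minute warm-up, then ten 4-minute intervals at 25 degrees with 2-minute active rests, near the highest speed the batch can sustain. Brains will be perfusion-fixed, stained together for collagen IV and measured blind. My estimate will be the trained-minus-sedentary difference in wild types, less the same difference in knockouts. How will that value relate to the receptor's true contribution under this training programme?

I start with what the stain reports: collagen IV marks vascular basement membrane, so density rises with new vessels, but also with tissue shrinkage or brighter staining that lifts faint profiles above threshold. Empty sleeves can count too. To distort the estimate, these would have to change with training differently in the two genotypes. With shared processing and a sedentary group for each genotype, I expect that residue to be small, especially if vessel length or profiles are measured.

Next I ask whether I could get a positive value if the receptor did nothing for angiogenesis. That could happen if knockouts ran less and so received a weaker stimulus. Here, though, both genotypes share a belt, speed, slope and duration. A weaker animal lowers the pace for its whole batch, which changes the programme for both genotypes alike. Relative effort could still differ, but it would take a substantial fitness gap or repeated failure to finish intervals to matter, and nothing given suggests either. Logging completed running would reveal the latter. Without a receptor contribution, I would therefore expect similar gains and a value near zero.

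Finally, the deletion is lifelong and body-wide, so the result includes any effects arising outside the brain and is net of compensation. That limits claims about where the receptor acts, but suits the question asked.

I expect your difference of differences to approximate HCAR1's true overall contribution under this programme, with no evident systematic inflation or underestimate. I would report it with the confidence interval for the genotype-by-training interaction.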